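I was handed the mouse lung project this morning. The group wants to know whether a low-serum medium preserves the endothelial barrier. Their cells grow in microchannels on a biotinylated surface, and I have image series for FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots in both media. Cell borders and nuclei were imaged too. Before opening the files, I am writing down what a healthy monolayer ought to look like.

A rushed analysis would expect almost no dot signal and declare the barrier damaged if dots outran avidin. Yet that order can be normal. Such dots seem to take a transcellular path, with most of the monolayer's surface available to them. Diameter helps me rank only probes that use the same passage.

My healthy expectation is therefore dots highest, perhaps fourfold above avidin, with the bulky phycoerythrin conjugate at about a third of avidin. Those ratios have a narrow basis in rat endothelium, so I need our usual medium to establish the mouse baseline.

For every series, I will divide the deposition slope by that segment's luminal intensity and multiply by the channel's volume-to-wall-area ratio. The verdict on junctions will come from the two proteins. If low serum raises their permeabilities, particularly the larger one's, I will suspect widened gaps.

Next I will overlay the dot images on the borders, looking for a haze that avoids nuclei. Cytoplasmic trapping could produce that too, so I will request a channel without biotin before claiming that dots crossed completely.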